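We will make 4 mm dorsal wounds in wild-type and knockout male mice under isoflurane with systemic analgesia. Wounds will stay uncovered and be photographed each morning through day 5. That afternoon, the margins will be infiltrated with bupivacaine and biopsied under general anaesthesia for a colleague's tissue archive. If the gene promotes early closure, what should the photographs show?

Both groups receive an active drug at the measured site, and such shared treatments can obscure an effect by making controls resemble the test group. A calm nature video does this in detachment experiments by making control viewers feel detached themselves. Bupivacaine given before wounding can similarly cancel a genotype difference by slowing closure for days, a finding that varies between labs and needs checking by those who dose then.

To do so, however, it must precede the measurements. Yours follows the last photograph. Expect larger remaining wounds in knockouts if the gene is needed under these conditions, and proceed as drafted.

1. Express each wound area as a fraction of its starting size.
2. Calculate the area under each mouse's curve through day 5.
3. Compare the genotypes directly, giving a confidence interval.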